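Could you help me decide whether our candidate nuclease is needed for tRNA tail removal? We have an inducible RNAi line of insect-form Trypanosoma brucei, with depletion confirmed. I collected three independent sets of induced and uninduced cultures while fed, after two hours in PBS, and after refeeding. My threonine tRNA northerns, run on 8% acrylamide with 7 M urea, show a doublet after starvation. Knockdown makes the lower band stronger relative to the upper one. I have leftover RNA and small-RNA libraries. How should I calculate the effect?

Establish the identity of the bands first, because swapping them reverses your conclusion. Reading the lower band as shorter would suggest that knockdown increases trimming. Under your conditions, however, CCA-less threonine tRNA runs above intact tRNA. Your pattern therefore probably means that knockdown protects the tails.

1. Run fed, starved and refed samples side by side with a body probe. In uninduced cells, the upper band should appear with starvation and vanish quickly with food.
2. Deacylate aliquots in 100 mM Tris-HCl, pH 9.0, for 30 minutes at 37 °C. A band caused by charging would disappear. Also check that the upper band does not bind leader or trailer probes, as a precursor would.
3. Perform the decisive test on deacylated RNA from both induced and uninduced cultures. Ligate an adapter using a splint that requires a complete CCA end, and include a control without ligase. The lower band should shift into a larger product while the upper band stays put. Use fed RNA to confirm that ligation is efficient.
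4. Count reads with complete, partial and missing tails. CCA is not encoded in the genome, so make sure your aligner does not discard it. Tailless reads should track the upper band, although library bias prevents an exact match.
5. If you want further support, run matched transcripts with and without the tail. They are more informative than a ladder, but lack native modifications.
6. Once ligation, sequencing and timing agree, calculate trimmed / (trimmed + intact) from background-corrected signals. Exclude the 3′ half at about 37 nucleotides.
7. For each culture, subtract the fed fraction from the starved fraction. Compare this increase between induced and uninduced cultures within each replicate.

A consistently smaller increase after knockdown supports a role for the nuclease in tail loss, although it does not prove that the enzyme acts directly.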